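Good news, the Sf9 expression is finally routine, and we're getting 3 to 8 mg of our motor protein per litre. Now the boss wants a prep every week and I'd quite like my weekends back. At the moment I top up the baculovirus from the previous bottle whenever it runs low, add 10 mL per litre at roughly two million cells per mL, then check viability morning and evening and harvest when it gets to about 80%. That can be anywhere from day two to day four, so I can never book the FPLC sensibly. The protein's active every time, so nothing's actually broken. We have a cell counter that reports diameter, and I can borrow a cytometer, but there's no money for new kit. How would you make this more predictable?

I'd make one large, stable virus bank and calibrate the dose once. Your 10 mL probably delivers a different dose from each bottle, so sometimes every cell is infected immediately and sometimes the virus needs another round. Serial top-ups also accumulate defective virus.

1. Go back to your earliest stock or fresh bacmid. Amplify at low multiplicity, around 0.1, to make a P2 large enough for a few months. Keep it clarified, dark and at 4°C with 2% serum, and freeze seed aliquots at −80°C.
2. Standardize the cells. Split on fixed days and infect in log phase, above 95% viability, diluted to the same density each time. Your two million per mL is fine.
3. Test 1, 3, 10 and 30 mL of virus per litre in 50 mL cultures, with an uninfected control. Record count, diameter and viability daily. Choose the lowest dose that stops division by 24 hours and swells cells by roughly 2 to 4 µm by 48 hours.
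4. At that dose, compare small purifications at 48, 60 and 72 hours for yield and activity. Then harvest by the clock, since peak yield needn't coincide with 80% viability.
5. Infect on Monday, check count and diameter on Tuesday, and harvest on Wednesday or Thursday as calibrated. Split on Friday at a density that will be ready on Monday.
6. Snap-freeze the pellets and purify in a standing FPLC slot the following week. Compare fresh and frozen halves once to confirm that the motor stays active. You can start this now, and it solves the booking problem by itself.

If Tuesday's counts start creeping up, the virus is fading, so recalibrate or amplify from seed. For a project lasting a year or more, frozen aliquots of infected cells (the TIPS method) hold their potency better than liquid stock. Only borrow the cytometer if diameter proves ambiguous, when gp64 staining or a fluorescent reporter will give you the infected fraction.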